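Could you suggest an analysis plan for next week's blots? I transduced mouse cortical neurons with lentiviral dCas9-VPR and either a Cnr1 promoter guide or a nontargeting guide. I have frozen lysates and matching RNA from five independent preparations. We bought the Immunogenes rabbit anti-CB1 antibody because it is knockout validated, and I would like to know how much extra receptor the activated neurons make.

Commit now to the faint band near 45 kDa as your primary readout. With this antibody, expect Cnr1 activation to raise it about two- to fivefold while the dominant band near 33 kDa barely moves. Knockout validation shows that a band needs the gene, which does not guarantee that it grows with extra transcription. Measuring the strongest band, or both together, could hide a successful activation.

First, run a lysate dilution series to find each band's linear range, since saturation can also make a band look constant. Take separate exposures if necessary.

Next, measure each band individually, normalize it to loading, and divide by the mean normalized signal of that same band in your nontargeting samples. Report both fold changes, labeled by apparent mass because the bands' identities are unresolved.

Finally, check that this pattern holds in your neurons, because the evidence is limited and other labs' results are mixed. Your RNA should agree in direction, though not necessarily in size. Confirm any increase with a second CB1 antibody or a functional assay.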